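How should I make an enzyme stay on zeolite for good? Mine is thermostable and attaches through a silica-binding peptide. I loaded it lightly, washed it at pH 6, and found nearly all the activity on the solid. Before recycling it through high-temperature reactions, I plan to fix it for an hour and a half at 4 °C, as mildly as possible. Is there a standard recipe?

Go stronger than you might expect, with 10% glutaraldehyde, made from two volumes of 25% stock and three of buffer. Bare zeolite lacks amines, so only links between proteins make the reversible binding permanent. In a brief, cold reaction, 0.5% can leave around half the enzyme elutable, and 3% around a fifth.

Buffer washes hide this. Check by eluting with 1 M betaine at pH 6, alongside untreated particles, and assaying both liquid and solid. The evidence covers few enzymes, so titrate downward if you can, accepting less only when nothing elutes.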